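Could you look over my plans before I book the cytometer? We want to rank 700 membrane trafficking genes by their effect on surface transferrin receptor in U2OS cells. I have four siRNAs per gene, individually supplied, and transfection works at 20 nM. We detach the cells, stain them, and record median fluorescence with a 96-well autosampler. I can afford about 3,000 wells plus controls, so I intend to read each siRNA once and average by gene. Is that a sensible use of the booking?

I would combine each gene's siRNAs in one well. Your layout spends 2,800 wells on one pass. Pools need 700 per pass and can give a ranking at least as reproducible as the average of singles, probably because each sequence's off-target activity is diluted while all four silence the same gene.

1. **Check the format.** Support for pooling comes from a narrow range of imaging work, and other labs report mixed outcomes. Run perhaps 50 genes both ways, twice each, and build a reference from the mean of another supplier's independent siRNAs. Correlate each format with that reference and bootstrap over genes to put an interval on the difference. Expect weak correlations, so a pilot this small will reveal only a large gap. Go with pools unless singles are clearly ahead.
2. **Mix equal amounts.** Use 5 nM of each siRNA so that the total stays at 20 nM.
3. **Screen twice, independently.** This costs 1,400 wells. The second pass exposes clogs and poor transfections. If the passes agree well, skip a third.
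4. **Normalize each plate.** Let y be log2 of a well's median fluorescence. Calculate z = (y − median of y)/(1.4826 × median absolute deviation of y) over that plate's library wells. This assumes most genes do little, so scatter related genes across plates and check the distribution against your negative controls.
5. **Rank the genes** by the mean of their two z values.
6. **Give the remaining wells to different sequences.** Work down from your best candidates, with one new siRNA per well so that you can see which agree.

Protect the budget for that last step. Your largest error is likely to be sequence-specific bias, which survives any number of repeats. A pool can lower receptor staining convincingly in both passes by hitting the wrong transcript.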